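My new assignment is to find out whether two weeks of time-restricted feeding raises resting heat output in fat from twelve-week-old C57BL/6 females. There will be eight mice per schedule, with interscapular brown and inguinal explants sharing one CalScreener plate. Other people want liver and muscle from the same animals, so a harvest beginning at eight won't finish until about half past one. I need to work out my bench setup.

Each piece of fat must go into 37 °C DMEM the moment I have weighed it. My habit would be to set it on ice with the other organs, but six hours there reduces basal heat in both of these mouse depots, and my earliest samples will wait almost that long. Kept warm, they retain most of it.

Swapping in a mitochondrial buffer is no answer, as brown fat gives up roughly half its resting output over six hours in iced BIOPS. Nor could I vouch for chilled pieces with isoproterenol. Brown fat still reacts strongly with its baseline down, and the baseline is what I was asked about.

So I need a heat block, a balance and labeled tubes of high-glucose DMEM with GlutaMAX, HEPES and 1% BSA. I'll aim for 4–22 mg of brown fat and 40–175 mg of inguinal. The plate gets medium-only blanks, 30 minutes of equilibration and 15 of stabilization, and I'll compare feeding schedules by blank-corrected heat per gram for each depot. The block goes on at half past seven, and the plate goes in before two.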